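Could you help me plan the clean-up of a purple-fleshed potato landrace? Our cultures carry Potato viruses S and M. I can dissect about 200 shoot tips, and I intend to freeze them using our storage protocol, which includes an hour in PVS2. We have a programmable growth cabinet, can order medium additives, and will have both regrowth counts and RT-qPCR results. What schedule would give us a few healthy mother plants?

Set aside four weeks before you dissect, and grow the shoots on 100 mg/L ribavirin. Your storage protocol by itself will return plants that still carry virus S, however well they grow, and a shorter soak will not fix that.

With ribavirin before freezing, your 200 tips should give roughly 20 to 60 plants, most of them clean. Keep the freezing step, because the drug alone allows much more regrowth but cleans only a fifth to half of the plants.

If the recipient forbids antivirals, use your cabinet for two weeks, with 16-hour days at 40°C and nights at 28°C. After freezing, expect about 10–25% of tips to regrow and a fifth to two-thirds of those to be clean.

After either pretreatment, excise apical tips 1 mm long. Give them 24 hours in 0.3 M sucrose, 16 hours in 0.7 M sucrose, and your usual hour in PVS2 at 22°C. Freeze them on foil in liquid nitrogen for an hour. Thaw them in 1.2 M sucrose warmed beforehand to 40°C, and let them stand for 20 minutes at room temperature. After a night on 0.6 M sucrose, transfer them to recovery medium and keep them dark for a week.

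Record only organized shoots as regrowth, because a living tip often goes no further. At three months, assay each plant for both viruses. Assay the negatives again after three months in the greenhouse.

A lab restricted to freezing alone would need to compare its normal time with 135 minutes, using many tips and judging by virus tests. That exposure sacrifices at least 95% of tips for an occasional clean plant, and the evidence behind it is slight. You have better options, so order the ribavirin and keep the plants that test negative on both occasions.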